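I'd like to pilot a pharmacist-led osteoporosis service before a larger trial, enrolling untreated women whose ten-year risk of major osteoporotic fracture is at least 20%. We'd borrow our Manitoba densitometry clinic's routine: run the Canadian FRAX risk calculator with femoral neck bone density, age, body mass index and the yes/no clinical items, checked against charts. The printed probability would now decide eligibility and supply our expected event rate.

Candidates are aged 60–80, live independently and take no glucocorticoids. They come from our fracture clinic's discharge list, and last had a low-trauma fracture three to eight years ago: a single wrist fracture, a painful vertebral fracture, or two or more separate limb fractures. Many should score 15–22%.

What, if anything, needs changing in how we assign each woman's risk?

Your clinic's routine should give you accurate inputs, since bone density is measured and the clinical items are checked against charts. The Canadian model suits your population, glucocorticoid dose is irrelevant, and the women are untreated. FRAX can miss the sharp rise in risk just after a fracture, but at three to eight years your candidates are past the steepest part.

The fracture history itself fares less well on its way into the calculator. One wrist fracture, a painful vertebral fracture and several limb fractures all become the same "yes", which carries an average weight. Yet vertebral and repeated fractures signal more future risk than a single wrist fracture, and femoral neck density captures only part of that difference. Chart checking cannot restore information that the calculator has no field for.

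I would therefore expect the printout to understate risk in your vertebral and multiple-fracture groups, while being closer, or somewhat high, for the wrist group. That would matter little if everyone scored far from 20%, but many will score 15–22%. As an illustration, a woman printed at 17% needs only a 1.2-fold correction to qualify. You could exclude some of the women you most want to reach, and your expected event rate would be off by an amount that depends on the mix you recruit.

Keep the FRAX calculation, but treat it as the starting value. Record each woman's fracture sites and number from her chart, and apply a prespecified, age-appropriate adjustment for that history before using the 20% threshold, without stacking overlapping corrections. Use the adjusted probabilities for your expected event rate too, converted to your follow-up period. Because the adjustment is itself an estimate, retain the unadjusted scores so you can see how much eligibility and the larger trial's size depend on it.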